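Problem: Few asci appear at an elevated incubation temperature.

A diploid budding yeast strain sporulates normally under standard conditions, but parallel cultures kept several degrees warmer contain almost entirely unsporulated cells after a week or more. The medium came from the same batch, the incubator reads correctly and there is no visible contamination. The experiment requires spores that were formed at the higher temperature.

Most people lower the temperature or apply heat for only a few hours. Both alter the treatment, and both may be unnecessary if the cultures were in liquid acetate. Close to a strain's upper limit, switching to plates can turn scarce asci into a majority.

Start from at least three colonies, each grown overnight in 5 mL YPD at 30 °C (25 °C for S. uvarum). Pellet gently, add 450 µL sterile water and spread 150 µL portions on sporulation agar (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Give them ten days at the intended temperature, and move the controls to agar too.

Scrape some lawn into water and examine at least 200 cells twice within three days. Judge success by the fraction with four spores, since incomplete asci inflate the overall efficiency.

This remedy has limits. Many S. cerevisiae backgrounds fail at 37 °C even on plates, and the advantage is established for few strains. Run an unfamiliar strain both ways, and reduce the temperature if neither supplies enough tetrads.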